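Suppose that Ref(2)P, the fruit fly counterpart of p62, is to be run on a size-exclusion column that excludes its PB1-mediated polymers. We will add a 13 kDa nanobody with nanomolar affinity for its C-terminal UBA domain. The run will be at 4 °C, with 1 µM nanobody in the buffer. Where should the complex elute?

Dissociation on the column is no concern, because the buffer keeps the nanobody far above its dissociation constant. The less secure assumption is that a self-assembling protein stays assembled when something binds it.

A binder can undo an assembly without attaching to the domain that builds it, and the size lost can far outweigh the mass gained. If that happens to Ref(2)P, the complex will leave the void, and someone looking only there will conclude that the protein has been lost.

One UBA nanobody does this to human p62, which then elutes near an oligomerization-defective mutant despite its intact PB1 domain. The mechanism is unknown, so for the fly protein this is only a suspicion. Run Ref(2)P alone in nanobody-free buffer, and likewise a PB1 mutant confirmed not to polymerize, to mark the two limits. Then run the complex and collect everything from the void onward. Full-length protein reappearing on gels near the mutant's position would indicate disassembly, which you should confirm by negative-stain electron microscopy.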